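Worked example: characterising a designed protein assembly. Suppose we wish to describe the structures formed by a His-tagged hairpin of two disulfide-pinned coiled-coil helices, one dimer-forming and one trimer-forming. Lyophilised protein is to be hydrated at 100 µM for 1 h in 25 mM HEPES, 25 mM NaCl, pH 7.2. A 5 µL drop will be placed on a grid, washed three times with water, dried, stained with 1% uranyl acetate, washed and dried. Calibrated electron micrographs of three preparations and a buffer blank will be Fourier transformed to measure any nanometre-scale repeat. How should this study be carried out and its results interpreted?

Carry out the study as planned, and read a repeat that recurs in all three preparations, but not in the blank, as evidence of ordered protein packing. Image several grid squares, transform flat regions and adjacent bare film, and convert each peak to a spacing by taking the reciprocal of its spatial frequency. Report the mean and spread across preparations, alongside assembly shape and size.

Linked dimers and trimers can form a hexagonal network with a repeat of roughly several nanometres. Sixfold spots would support that arrangement, whereas one pair of spots indicates stripes.

Could drying create the pattern? Wrinkles generally vary in spacing and follow folds or edges, so they are unlikely to give the same sharp, molecular-scale repeat across independent preparations. The washes also remove most free protein and salt that could crystallise during drying. Flattening and shrinkage are more likely, so quote dimensions as those of dried, stained material. An absence of peaks would mean only that no order was preserved and resolved.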